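Maize kernels that resist fungal toxin contamination at the customary 31°C can become as contaminated as susceptible kernels at 35°C, probably because heat weakens their defences. A breeder who screens at one temperature is therefore partly ranking how well that temperature suits each line. Any single test condition can sort unlike candidates in this way.

**Exercise**

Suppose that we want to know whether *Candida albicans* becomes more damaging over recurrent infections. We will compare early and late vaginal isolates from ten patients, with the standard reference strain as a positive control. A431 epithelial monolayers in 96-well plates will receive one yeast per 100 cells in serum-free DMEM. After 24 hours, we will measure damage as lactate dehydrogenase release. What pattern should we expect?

**Solution**

Here too, candidates with separate histories meet a single environment, and those least suited to it will underperform. The strains correspond to the maize lines, the medium to the screening temperature, and the reference to the line that excels at 31°C. The analogy cannot tell us which medium suits the isolates. For that we need to know that damage depends on hyphae, which the reference forms unusually readily, whereas most vaginal isolates remain yeasts or short germ tubes in serum-free DMEM.

Expect a convincing positive control, with most early and late isolates near background. We might wrongly decide that they start harmless and stay so.

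To distinguish them, replace DMEM with serum-free, phenol red-free RPMI-1640, which lets most isolates filament. Serum-starve the cells overnight in RPMI, and use the new medium for both the medium change and the yeast suspension. Keep the dose, which is 500 yeasts for 5 × 10⁴ cells, and the 24-hour incubation. Inspect the wells for hyphae, subtract the uninfected background, and expect typical isolates to give 10–30% of the reference's damage.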